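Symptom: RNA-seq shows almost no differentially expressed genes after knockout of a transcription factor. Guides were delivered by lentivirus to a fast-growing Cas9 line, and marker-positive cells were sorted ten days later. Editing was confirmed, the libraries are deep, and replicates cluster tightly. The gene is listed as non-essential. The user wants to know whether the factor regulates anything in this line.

A dividing, edited pool can show a large transcriptional response on days 3–5 and lose it by about day 7. Sorted cells still include some with working protein, which may overtake the knockouts, and the knockouts themselves may compensate. Neither good libraries nor a non-essential score excludes this, so record your result as inconclusive.

Remedy:

1. Repeat with a day 4 harvest, or day 2 for an essential gene. Ideally, pilot days 2, 3, 4, 5 and 7 and choose the earliest reproducible response.
2. Use three guides and eight replicates of a few hundred sorted cells, with same-day non-targeting and safe-locus cutting controls.
3. At each harvest, measure frameshifts, protein, and the guide-positive fraction relative to a culture without Cas9.
4. Call genes at FDR below 0.1 and absolute log2 fold change above 0.2. Confirm agreement across guides, adjacent days and a repeat experiment.

Fading with declining frameshifts suggests selection, while fading with persistent protein loss suggests compensation. Evidence for this timing is limited and differs between labs, so check it in your line.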